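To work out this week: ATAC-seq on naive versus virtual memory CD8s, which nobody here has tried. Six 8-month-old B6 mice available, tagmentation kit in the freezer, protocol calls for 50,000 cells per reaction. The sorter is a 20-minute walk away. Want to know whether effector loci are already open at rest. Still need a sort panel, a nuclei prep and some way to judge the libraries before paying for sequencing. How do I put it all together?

I'd use Omni-ATAC, piloting on one mouse this week and keeping five for paired naive and virtual memory samples.

1. Enrich splenic CD8s by negative selection, avoiding naive kits, which remove CD44 high cells. Stain for viability, CD8α, CD44, CD62L, CD122, CD49d and Ly49 (clone 14B11). Naive cells are CD44 low and CD62L high, while virtual memory cells are CD44 high, CD122 high, CD49d low and Ly49 negative. The Ly49 positive fraction can be sizable by 8 months and is rich in regulatory CD8s that make little IFN-γ, so it could blur your effector signal. Results on this vary between labs, so check its size in your pilot and stain a fixed aliquot for Helios, which should be enriched in that fraction.
2. Sort up to 100,000 each of naive and virtual memory cells into medium with serum. The walk is fine on ice. Recount and take 50,000, aiming for over 90% viability.
3. Pellet at 500 g for 5 minutes at 4°C. Lyse for 3 minutes on ice in 50 µl of 10 mM Tris pH 7.4, 10 mM NaCl and 3 mM MgCl2, with 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin.
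4. Add 1 ml of that buffer with Tween as the only detergent and spin for 10 minutes. Mark where the pellet will be, since it's nearly invisible and easily lost.
5. Tagment in 50 µl with the kit's recommended enzyme amount for 30 minutes at 37°C, shaking, then column purify.
6. Amplify with indexed primers (check that your kit includes them), starting with the essential 5 minutes at 72°C. Run five cycles, then use qPCR to choose the remainder, usually three to seven. Clean up with beads.
7. Look on a Bioanalyzer or TapeStation for peaks near 200, 350 and 550 bp. Mostly large fragments suggest incomplete lysis or too little enzyme. Check by qPCR for roughly tenfold or better enrichment of housekeeping promoters over a gene desert, relative to genomic DNA.

If the pilot passes, process each mouse's pair together and sequence about 50 million read pairs per library. Include mouse in the DESeq2 design, then examine Ifng, Gzmb, Prf1 and Ccl5, including their enhancers, which often differ more than promoters.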